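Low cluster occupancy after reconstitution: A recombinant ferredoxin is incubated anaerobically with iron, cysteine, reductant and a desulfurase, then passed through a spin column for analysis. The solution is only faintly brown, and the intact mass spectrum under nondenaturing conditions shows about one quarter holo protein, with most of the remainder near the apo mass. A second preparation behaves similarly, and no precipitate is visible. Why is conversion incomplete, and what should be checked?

My best bet is that much of the apo protein has unavailable cysteines, most likely as disulfides or persulfides. The faint color suggests that occupancy really is low, although a dilute sample will also look pale.

First, look closely at the species near the apo mass, ideally under denaturing conditions without added reductant as well. Each disulfide subtracts 2 Da, extra sulfur adds multiples of 32 Da, and mercaptoethanol adds 76 Da. Zinc adds about 63 Da and is easily confused with two sulfurs, but it disappears on acidification. Counting free thiols with Ellman's reagent after removing the reductant is a useful cross-check.

For oxidized cysteines, incubate anaerobically with 5 to 10 mM fresh DTT for an hour before reconstitution. If zinc is present, include 5 mM EDTA and desalt thoroughly before adding iron. A ladder of sulfur adducts also suggests that sulfur delivery is outrunning iron supply, so replace the iron stock and add it before the cysteine.

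If the protein is reduced and unmodified, suspect a sluggish desulfurase or too short an incubation. Try 50 to 100 µM ferredoxin, 1 to 2 µM desulfurase, 1 to 2 mM cysteine, 5 mM DTT and two fresh ferrous ions per cluster iron at pH 8. Follow the absorbance near 420 nm until it plateaus, allowing two to four hours. In parallel, replace the enzyme and cysteine with sodium sulfide equimolar to the iron. If only that reaction works, check the desulfurase activity and its PLP content.

The third possibility is cluster loss during cleanup or analysis. Compare the visible bands before and after the column, allowing for dilution and removal of iron sulfide, and keep the column anaerobic. If absorbance indicates more holo protein than MS does, soften the source conditions.

If conversion still stalls, unfold in urea with DTT and dilute into iron and sulfide, or separate the holo fraction by anaerobic anion exchange.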